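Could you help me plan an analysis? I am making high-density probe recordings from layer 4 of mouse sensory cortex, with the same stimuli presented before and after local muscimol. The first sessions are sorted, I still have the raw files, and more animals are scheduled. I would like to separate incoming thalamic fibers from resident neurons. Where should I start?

Start with waveforms, keeping the small clusters. Average raw spikes across channels and flag units whose sharp spike precedes a widely spread second peak over 1 ms long.

Then divide firing after muscimol by firing before, wherever cortex went almost quiet. Don't expect the fibers to be spared, because they can lose four fifths of their activity. Flagged units keeping about 20% while neighbors keep about 2% are probably thalamic.

Other groups' experience varies, so check this in your upcoming animals by silencing the matching thalamic nucleus after muscimol. Those leftover spikes should disappear.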